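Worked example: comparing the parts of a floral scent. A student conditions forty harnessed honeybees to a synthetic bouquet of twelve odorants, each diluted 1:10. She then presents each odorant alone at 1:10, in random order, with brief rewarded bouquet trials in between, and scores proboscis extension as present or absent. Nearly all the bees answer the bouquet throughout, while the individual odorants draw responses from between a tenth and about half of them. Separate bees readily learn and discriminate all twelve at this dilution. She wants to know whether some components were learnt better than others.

Begin by looking at where the responses lie on the scale. A yes/no score can conceal unequal learning when components are strong enough to trigger extension even from a weak memory. They then all draw about as many responses as the blend, and need testing at a common dilution about tenfold below the weakest training concentration.

Here, no component draws a response from more than about half the bees, although nearly all answer the bouquet. There is ample room for differences to show, so the student can analyse her data without further dilution.

She should make a table with one row per bee and one column per stimulus, keeping bees that continued to answer the bouquet and reporting exclusions. Cochran's Q across the twelve components tests whether their response rates differ. McNemar tests then compare each component with the bouquet, at a threshold of 0.05/12, or about 0.0042. She should give every proportion, because a nonsignificant difference does not establish equal learning. The resulting order describes this bouquet only.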